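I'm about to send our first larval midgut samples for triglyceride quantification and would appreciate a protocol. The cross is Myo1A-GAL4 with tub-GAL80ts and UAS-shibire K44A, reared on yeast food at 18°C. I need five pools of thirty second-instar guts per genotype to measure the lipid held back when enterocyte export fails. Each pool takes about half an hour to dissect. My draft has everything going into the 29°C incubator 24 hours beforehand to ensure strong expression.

Cut the induction to 6 hours. Shibire K44A blocks dynamin, which swells the droplets within 3–6 hours, but the effect wanes sharply by 24, conceivably through impaired uptake. Your draft could therefore return unchanged or reduced triglyceride.

Let the larvae approach harvest age at 18°C, then start one pool on prewarmed food every half hour, interleaving driver-only controls. Dissect each when its 6 hours are up. The exact peak is uncertain, so verify retention by staining siblings with Nile red, and sample earlier if they look empty.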